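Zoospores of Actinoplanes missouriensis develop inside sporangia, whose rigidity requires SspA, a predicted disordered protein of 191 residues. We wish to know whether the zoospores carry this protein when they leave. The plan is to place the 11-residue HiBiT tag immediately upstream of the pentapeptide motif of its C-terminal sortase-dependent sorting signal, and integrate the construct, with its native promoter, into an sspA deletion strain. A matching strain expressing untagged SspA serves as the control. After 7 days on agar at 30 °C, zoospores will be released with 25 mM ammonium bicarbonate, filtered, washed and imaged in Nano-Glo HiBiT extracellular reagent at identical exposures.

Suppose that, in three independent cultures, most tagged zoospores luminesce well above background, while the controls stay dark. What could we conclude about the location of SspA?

Let's follow the tag. Sortase cuts within the pentapeptide and attaches everything upstream to the cell wall, so HiBiT stays with mature SspA. Light requires LgBiT, a protein of about 18 kDa that cannot cross an intact membrane, and our dark controls exclude background from the cells or reagent.

Could the insertion misplace SspA? We have left the motif, hydrophobic segment and charged tail intact, and a disordered protein has little fold for eleven residues to disturb. Failed anchoring would most likely shed the protein, costing us signal, or leave some tethered in the membrane. To mislead us, the tag would have to retain a protein that normally stays behind, which is unlikely. We can also check that it restores sporangial rigidity as the untagged construct does.

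Could damaged cells be exposing an internal pool? A few might, but most zoospores in three cultures would have to leak, which is implausible with such mild release and a non-lytic reagent.

So we can conclude that zoospores carry SspA when they leave, with at least some outside the membrane and accessible at the cell surface. That fits sortase anchoring, although it does not prove covalent attachment or exclude additional SspA elsewhere in the sporangium.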